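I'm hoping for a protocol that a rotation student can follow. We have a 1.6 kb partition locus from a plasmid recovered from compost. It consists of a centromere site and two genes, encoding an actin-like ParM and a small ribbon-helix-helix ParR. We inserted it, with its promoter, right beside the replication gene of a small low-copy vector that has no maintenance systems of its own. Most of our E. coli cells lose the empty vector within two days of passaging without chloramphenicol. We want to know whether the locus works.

Retention reflects everything an insert does to a plasmid, including any harm to its replication. That matters with type IA cassettes, whose ParB can spread for kilobases from parS and silence nearby genes. For those, you would put lac operators on both sides and lacIq on the backbone to hold ParB in. Your ParM and ParR identify a type II system. ParR forms a compact complex at its centromere, and the locus has no spreading ParB, so the construct you already have is suitable.

The student can proceed as follows.

1. Sequence the insert to confirm that both genes, the promoter and the centromere are intact.
2. Transform the construct and its empty parent into separate aliquots of the strain in which you saw rapid loss.
3. Start three cultures per plasmid from separate transformants, and grow them overnight with chloramphenicol.
4. Wash away the drug and spread diluted samples on plain agar. These plates give the starting values.
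5. Passage each culture in drug-free medium at a thousandfold dilution, letting it reach full density each time. Two passages give about 20 generations and four give about 40. Spread samples on plain agar at both points.
6. Patch about 100 colonies per sample onto chloramphenicol agar and then plain agar. Divide the number growing on both by the number growing on plain agar.
7. Plot that fraction against generations for all six cultures.

Read the curves at face value. If the construct persists while the parent disappears, the locus stabilizes the vector. If both disappear at similar rates, it provides no detectable stabilization in this vector and host. Its behavior in its native species may differ and would need a separate assay.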